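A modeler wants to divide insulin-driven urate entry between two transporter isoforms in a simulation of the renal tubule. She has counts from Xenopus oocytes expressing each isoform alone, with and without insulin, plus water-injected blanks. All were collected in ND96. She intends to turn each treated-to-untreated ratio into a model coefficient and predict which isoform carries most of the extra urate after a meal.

During linear uptake, counts equal background plus transport. Subtracting matched blanks leaves basal uptake B and stimulated uptake S = B + D, where D is insulin's contribution. Hence D = S − B and S/B = 1 + D/B.

Both terms depend on the bath. D arises through the oocyte's endogenous receptor, whose effect is muted even by ND96's 2 mM K⁺. Ratios near one can thus conceal severalfold responsiveness, and their order can flip when potassium is removed.

To expose D, remeasure in 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES at pH 7.4, assuming neither isoform requires external K⁺. Use it throughout 30 minutes with 50 nM to 1 μM insulin and 60 minutes of uptake at 25°C. Collect fresh blanks and baselines there and in parallel ND96.

B can also change unequally. Algebraically, doubling B at fixed D halves D/B without reducing the extra urate. Her question therefore needs increments alongside ratios.

Neither is a physiological coefficient. She should vary both isoforms' responses in the simulation until renal measurements constrain them.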